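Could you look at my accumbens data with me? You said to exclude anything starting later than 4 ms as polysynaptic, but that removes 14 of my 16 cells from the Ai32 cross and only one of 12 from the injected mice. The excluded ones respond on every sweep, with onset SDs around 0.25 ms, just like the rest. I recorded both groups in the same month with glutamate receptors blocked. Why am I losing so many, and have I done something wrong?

Nothing here suggests you did anything wrong. The 4 ms cutoff I gave you was too rigid, so put those 14 cells back in. Responses on every sweep with 0.25 ms jitter look monosynaptic, and your blockers rule out a glutamatergic relay. Polysynaptic responses usually have more variable onsets and more failures.

The likeliest explanation is that Ai32 gives lower ChR2 expression than a multicopy virus. The axons take longer to reach threshold after light onset, which adds a consistent delay that can carry a direct response past 4 ms. Ai32 also labels every cell that has ever expressed Cre, so you may be recruiting additional inputs. Check that the EYFP pattern matches the population you intended, and that temperature and light power were comparable between groups.

One relay does survive your blockers. If your Cre line labels cholinergic interneurons, they can drive GABA release through nicotinic receptors. In that case, see whether 10 µM mecamylamine removes the response.

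Start by plotting latency against jitter for all 28 cells, measuring from light onset to the foot of the current. I'd expect similar jitter with the Ai32 group shifted later. In your next recordings, step up the light power. Latency should shorten if slow recruitment is the cause.

The best confirmation is to apply 1 µM TTX in about five late-responding cells, then add 100 µM 4-AP. A response that disappears and then returns is strong evidence of a direct connection. Rescue can fail with weak expression, so try 5 to 10 ms pulses and up to 1 mM 4-AP before interpreting a negative. If it still fails, report the responses as putatively monosynaptic based on jitter and reliability.

For the analysis, apply the same criteria to both groups, such as onset SD below 0.5 ms with few failures, and state that you revised the rule. Keep their latencies and amplitudes separate, because both depend on how ChR2 was delivered.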